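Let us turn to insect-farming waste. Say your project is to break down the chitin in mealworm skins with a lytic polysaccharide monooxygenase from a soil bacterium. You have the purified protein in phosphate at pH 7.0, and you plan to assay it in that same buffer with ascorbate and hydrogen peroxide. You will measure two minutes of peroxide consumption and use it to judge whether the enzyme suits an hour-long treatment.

The phosphate is what an enzymologist would notice here, especially with only two minutes of data. In this enzyme family, a normal start can conceal a poor buffer. At pH 7.0, phosphate slows copper reduction in fungal NcAA9C about tenfold compared with MOPS and shortens its life on xyloglucan, without changing the initial rate. Bacterial SmAA10A is little affected, but that does not clear every bacterial enzyme. For yours, assume neither safety nor harm.

To justify phosphate, you would compare it with MOPS at the same pH on three things: reduction by anaerobic stopped-flow fluorescence, initial rate and the full progress curve. Starting in MOPS is much less work.

You also need to watch for as long as you expect the enzyme to perform. If consumption stalls early, add fresh enzyme, and a restart tells you that the first dose was inactivated.

So exchange your protein into 50 mM MOPS at pH 7.0, add 0.1 M KCl for the electrode, and judge it on a full hour's progress curve with your chitin.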